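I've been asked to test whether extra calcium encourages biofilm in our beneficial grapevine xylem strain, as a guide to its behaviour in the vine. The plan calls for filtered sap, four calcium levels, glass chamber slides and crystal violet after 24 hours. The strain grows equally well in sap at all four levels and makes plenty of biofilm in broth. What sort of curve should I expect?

Most people would worry that calcium changes cell numbers, but equal growth across the range disposes of that.

What bothers me is that we're imitating only half of an environment. When a process needs two things and one is lacking, adjusting the other may do almost nothing, however much it matters in life. I would be tuning the sap's chemistry while offering a floor quite unlike a vessel wall. So I could get a low, flat line and report that calcium has no effect, when the cells hardly had a foothold at any dose.

The broth result is no reassurance. A xylem bacterium can do well there yet barely cover plain glass in sap, probably because it lacks the cellulose it normally meets. Carboxymethyl cellulose anchored with dopamine can lift coverage about sixfold, although that rests on little evidence and could reflect wettability or the dopamine itself.

Before starting the series, I'll make the conjugate up at 20 mg/mL, add 20 µL of 1 M NaOH per mL, coat slides overnight at 37°C and rinse three times. Calcofluor White should confirm that the layer is there. Then I'll compare coated and plain slides in sap. If coating raises coverage after allowing for background stain, I'll run the series on coated slides, with a cell-free blank at every calcium level.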